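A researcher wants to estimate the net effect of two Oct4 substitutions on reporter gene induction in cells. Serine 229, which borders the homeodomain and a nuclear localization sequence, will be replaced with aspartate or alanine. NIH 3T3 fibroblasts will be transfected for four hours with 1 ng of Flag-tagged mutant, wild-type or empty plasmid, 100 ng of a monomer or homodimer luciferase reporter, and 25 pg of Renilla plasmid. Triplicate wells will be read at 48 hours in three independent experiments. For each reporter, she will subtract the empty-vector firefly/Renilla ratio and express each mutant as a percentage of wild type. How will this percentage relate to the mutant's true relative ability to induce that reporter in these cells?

The percentage should be a fair estimate of each mutant's relative ability to induce that reporter under these conditions, within ordinary experimental scatter.

Dividing firefly by Renilla corrects for differences in transfection and cell recovery. Subtracting the empty-vector ratio removes basal reporter activity, and NIH 3T3 cells have essentially no endogenous Oct4 to compete. What remains is induction by the introduced protein, compared with wild type at the same small plasmid dose and the same time.

Since serine 229 borders a nuclear localization sequence, a substitution might reduce nuclear entry. That would matter if she were measuring activation per molecule of nuclear Oct4. Her question, however, is the net effect in cells, and reaching the nucleus is part of that effect, just as DNA binding is. A mutant that enters poorly really is a poorer inducer, and the assay would report it correctly.

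Thus, a value of 40% means about two-fifths of wild-type induction of that reporter, with uncertainty estimated from the three independent experiments.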